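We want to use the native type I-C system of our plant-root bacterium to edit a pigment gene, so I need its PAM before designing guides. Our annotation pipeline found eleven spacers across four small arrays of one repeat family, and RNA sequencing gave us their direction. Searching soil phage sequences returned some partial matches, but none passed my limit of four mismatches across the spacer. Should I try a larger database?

First check whether your queries contain a piece of the repeat. With few intact copies to work from, the pipeline may have called it too short. Eight leftover bases would add about six mismatches to a true target, however large the database. Relaxing the filter is also insufficient, because extra 5′ bases make you read the flank upstream of the real PAM.

Write the eleven spacers in rows, lined up first at their starts and then at their ends. Count the commonest base in each column. If several columns at an edge are almost unanimous, transfer that block to the neighboring repeat, stopping where variety begins. One conserved position could be chance or acquisition bias. Lengthen the outermost repeat equally, even if it diverges, and verify that the internal copies agree. If the ends already vary and the repeats are full length, keep the boundaries and try more sequences.

Then rerun the search, omitting CRISPR arrays and scoring whole spacers. Plot ten bases either side of unique targets on the spacer-matching strand. Mismatches piled at one end suggest a remaining boundary error. Test any 5′ motif shared by several spacers in a plasmid interference assay before ordering guides.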